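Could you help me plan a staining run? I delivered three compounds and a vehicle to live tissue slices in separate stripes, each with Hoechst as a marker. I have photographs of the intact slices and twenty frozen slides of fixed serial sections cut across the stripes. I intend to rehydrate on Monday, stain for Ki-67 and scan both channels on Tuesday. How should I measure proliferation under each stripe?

Book the microscope for before you rehydrate. Wetting can spread Hoechst to all nuclei, even in fixed tissue, so Tuesday's scan might show no stripes. Skipping DAPI or taking a quick look in buffer won't protect them.

Bring the slides to room temperature in a closed desiccant box and air-dry them away from light. Scan each entire section dry and uncovered, capturing dye and outline. Proceed only once you see a labeled delivery surface and stripes that agree with your photographs and device. The spreading has only been described qualitatively, so wet one spare and rescan it to see how yours behave.

Then stain for Ki-67 and overlay the scans using edges and holes, ignoring Ki-67 itself. Copy the stripe centers from the dry scan. Around them, measure positive area over tissue area in equally wide, equally deep strips, much wider than your overlay error, and compare each compound with vehicle. Don't count the gaps as untreated unless an isolated top-dose stripe shows that the response stops short of them.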